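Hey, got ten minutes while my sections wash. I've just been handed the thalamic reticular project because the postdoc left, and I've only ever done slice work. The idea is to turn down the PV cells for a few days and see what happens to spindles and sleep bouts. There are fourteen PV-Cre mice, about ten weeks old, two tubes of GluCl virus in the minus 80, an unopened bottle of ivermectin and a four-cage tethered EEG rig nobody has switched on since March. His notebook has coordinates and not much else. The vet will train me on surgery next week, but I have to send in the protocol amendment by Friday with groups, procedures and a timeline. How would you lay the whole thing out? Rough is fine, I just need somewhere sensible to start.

I'd use two mice to check expression and twelve for recording, seven with GluCl and five controls, in three mixed runs of four. Everyone gets vehicle and ivermectin, and you compare the change between groups, since ivermectin can affect sleep by itself. First read those tubes: they should be alpha and beta, you need both, and at least one must be Cre-dependent. Controls can get just beta.

Write in one surgery under isoflurane with your vet's analgesia: bilateral injections of a 1:1 mix, roughly 200 to 300 nL per site, plus frontal and parietal screws, a cerebellar reference and neck EMG wires. Try his coordinates in the two pilots first, because neighbouring thalamus and globus pallidus also express PV. Your slice skills are handy here: use one hemisphere for histology and patch the other to confirm that ivermectin suppresses firing.

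Allow four weeks for expression, with the last on the tether. Record two baseline days, four after vehicle, then seven to ten after ivermectin. Start with 5 mg/kg intraperitoneally in propylene glycol, always at the same time of day. There's little room either side: 2.5 may do nothing, while 10 can itself increase waking and cut NREM and REM, as though you'd silenced sleep-promoting cells. The window may differ in your mice, so check that control sleep and spindles hold steady, starting with the first run. One dose peaks at around one to two days and fades over several more, which suits your question. Make spindles per minute of NREM the main outcome and bout length the second. These numbers will only pick up large effects.

For the timeline, put training and pilots in weeks 1 to 6, surgeries in weeks 7, 10 and 13, and finish recording and histology around week 21. Ask for six months, 5 mg/kg with room to adjust after testing in controls, optional repeat dosing, and practice and replacement animals. Include single housing, tethering, terminal slice work and perfusion, with endpoints for weight loss, tremor, ataxia and implant failure.

Before Friday, switch on the rig and record a test signal on all four cages, and email the postdoc for the titres and whether his depths are from skull or dura.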